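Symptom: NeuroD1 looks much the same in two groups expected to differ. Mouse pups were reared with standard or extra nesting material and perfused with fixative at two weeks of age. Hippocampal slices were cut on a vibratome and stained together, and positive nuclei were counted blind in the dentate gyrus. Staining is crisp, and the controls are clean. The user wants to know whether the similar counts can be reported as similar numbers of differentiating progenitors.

Accept the usual reading. Unchanged NeuroD1 is deceptive when it is measured as bulk mRNA from cultured slices, where the transcript can persist as neuron production falls. This tissue was fixed in the animal and scored cell by cell, so NeuroD1 remains an appropriate marker of differentiating progenitors.

Average the counts per dentate area for each pup, compare groups with litter taken into account, and give the difference with its confidence interval. Report that you detected no difference in NeuroD1-positive progenitor density. There is no need to change markers.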